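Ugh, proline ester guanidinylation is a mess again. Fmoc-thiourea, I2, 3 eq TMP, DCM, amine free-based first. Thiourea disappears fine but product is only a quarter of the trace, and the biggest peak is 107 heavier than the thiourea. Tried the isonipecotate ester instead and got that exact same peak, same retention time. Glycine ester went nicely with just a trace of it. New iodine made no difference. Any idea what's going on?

Your TMP is almost certainly acting as the nucleophile. Losing H2S to form the carbodiimide (minus 34) and adding TMP (plus 141) gives exactly plus 107. That guanidine contains none of your amino ester, hence the identical peak with proline and isonipecotate. Glycine ester traps the carbodiimide quickly enough to win, while your secondary amines evidently don't.

I'd run these side by side on a small scale:

- Replace TMP with N-ethylmorpholine, which has no NH to form the adduct. Use 10 to 20 eq, since a large excess helps the yield and leaves Fmoc intact. To 1.1 eq of amine in dry DCM at room temperature, add 1.2 eq of iodine, then the base, and the thiourea last. This suits morpholine-type amines, so treat your esters as a pilot. Pentamethylpiperidine or DIPEA are other options, though iodine oxidises DIPEA more readily.
- Drop the iodine and use 1.5 eq of EDC hydrochloride, 2 eq of DIPEA and 1.2 eq of amine in DCM at room temperature. Mukaiyama's reagent is a good fallback.

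To confirm, run your usual conditions without any amino ester. You should get the same peak.

Check by LC-MS at 30 minutes and two hours, and work up promptly, since excess secondary amine slowly removes Fmoc. Free-base the proline ester just before use, or release it from the salt with an extra equivalent of base, because it forms the diketopiperazine on standing.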